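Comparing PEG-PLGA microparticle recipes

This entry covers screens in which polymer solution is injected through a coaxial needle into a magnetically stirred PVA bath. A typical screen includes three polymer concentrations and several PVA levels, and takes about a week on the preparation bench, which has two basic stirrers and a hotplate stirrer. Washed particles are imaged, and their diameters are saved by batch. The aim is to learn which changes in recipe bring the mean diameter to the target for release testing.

1. **Reserve one stirrer for the entire screen and record which it is.** This matters most. Models set to equal rpm can yield mean diameters around a third apart, enough to create or conceal a recipe effect.

2. **Keep the vessel, bar and needle constant.** A longer bar tends to give smaller, more uniform particles, while a wider inner needle can enlarge them slightly.

3. **Establish a reference recipe.** Make three independent batches and measure at least 200 particles. Repeat this after any hardware change, so that equipment shifts become visible.

4. **If a second stirrer is necessary, make every recipe on both.** Fit log(mean diameter) = formulation + stirrer + interaction. Enter one value per replicate batch, because particles from one bath are not independent.

5. **Look for the recipe effect within each stirrer.** Where its magnitude differs, give both estimates, since an average may describe neither instrument.

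6. **Repair any comparison in which each recipe had its own stirrer.** Repeat at least one recipe on the other unit, as the original data cannot separate the causes. Meanwhile, report the sizes and state that both factors changed, even if the trend was expected.

7. **Do not waive that repeat on the strength of an argument.** Matching settings do not establish matching agitation. Consistent batches may share one bias. A 1/rpm calculation implying an unbelievable speed error overlooks other possible differences, including coupling and plate design.

8. **With hardware settled, adjust speed and polymer concentration first.** Doubling speed roughly halves diameter, and more concentrated polymer gives larger particles. Then try several PVA levels and inspect shape, because too little surfactant can leave particles large and rough.

The evidence for stirrer differences is narrow and their cause is unconfirmed, so assume no correction factor or ranking of models. Check your units with the reference recipe at your working speed and viscosity. Expect less concern when a homogenizer or microfluidic junction forms the droplets.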